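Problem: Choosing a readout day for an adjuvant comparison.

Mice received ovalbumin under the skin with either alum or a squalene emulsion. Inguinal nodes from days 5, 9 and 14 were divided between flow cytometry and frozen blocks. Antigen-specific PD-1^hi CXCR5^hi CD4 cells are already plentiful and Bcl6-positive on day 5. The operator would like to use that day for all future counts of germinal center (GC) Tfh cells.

Measure how much Bcl6 the gated cells contain, and read it alongside evidence of GCs on the same day. Priming by dendritic cells gives intermediate Bcl6, while the highest level requires further differentiation with B cells. Cells can therefore fill the gate and stain positive before any GC exists.

With fixed boundaries, obtain Bcl6 mean fluorescence intensity (MFI) for naive CD4 cells, intermediate PD-1+ CXCR5+ cells and the high gate. Calculate (high MFI − naive MFI) / (intermediate MFI − naive MFI). Keep the raw MFIs in view, because the denominator may shift. A value near 1 indicates only intermediate Bcl6, and you should expect a large rise as GCs mature.

Count GC B cells and stain the blocks for GL7+ IgD-negative areas. Choose a day when GCs are present and high-gate Bcl6 clearly exceeds intermediate.

This pattern comes from influenza-draining nodes, and reports from other labs are mixed. Protein immunization may also follow another schedule, so verify the rise and its timing with each adjuvant before dropping any harvests.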